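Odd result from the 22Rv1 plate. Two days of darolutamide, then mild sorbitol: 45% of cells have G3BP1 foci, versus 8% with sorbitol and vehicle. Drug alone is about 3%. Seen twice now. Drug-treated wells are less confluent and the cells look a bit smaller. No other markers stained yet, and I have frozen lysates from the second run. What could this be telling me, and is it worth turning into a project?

It looks as though darolutamide lowers the threshold for granule assembly. AR antagonists can do this in AR-positive prostate cells, so that drug and mild stress together induce granules when neither does alone. Your repeated jump from 8% to 45% fits, and deserves two or three weeks of work, though sensitization alone isn't a project yet.

First rule out density and cell size. Sparser or smaller cells may respond differently to osmotic stress, especially near the threshold. Seed vehicle and drug wells at three densities and compare at matched final confluence, across roughly 0.1 to 0.4 M sorbitol. Include a growth-slowing control such as palbociclib. If sparse or arrested cells reach 45% too, the effect is probably nonspecific.

AR inhibition may change translation or prime stress signaling. Blot your lysates for phospho and total eIF2α, ATF4, phospho-4E-BP1 and G3BP1, plus FKBP5 or PSA for AR inhibition. The phospho blots are only dependable if you included phosphatase inhibitors. Unchanged eIF2α wouldn't kill the idea, because osmotic granules can form independently of it.

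Check that the effect is on target, especially as 22Rv1 expresses AR-V7, which darolutamide doesn't bind. Try a darolutamide dose range, enzalutamide, siRNA against all AR forms, and AR-negative PC-3 cells, which shouldn't be sensitized. Knockdown may delay assembly instead of mimicking the drug, possibly because the AR transcript itself supports granules. That is uncertain, so use two siRNAs and fix at 30, 60 and 75 minutes, before knockdown cells catch up completely.

In the next run, also establish what the foci are. Costain for eIF3 or poly(A) RNA, and see whether they dissolve after washout. Suppression by cycloheximide would support conventional granules, although osmotic foci can be less sensitive. Add arsenite, since sensitization to both stresses would argue against a purely osmotic explanation. Try 10, 20, 50 and 100 µM for an hour, expecting the useful dose near 20 µM, where vehicle cells should stay at background.

I would commit if the foci are real granules and the effect survives density matching, follows AR inhibition and repeats in LNCaP or VCaP. The question then becomes whether granules help cells survive treatment, which you could test by depleting G3BP1/2 and measuring regrowth after darolutamide.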